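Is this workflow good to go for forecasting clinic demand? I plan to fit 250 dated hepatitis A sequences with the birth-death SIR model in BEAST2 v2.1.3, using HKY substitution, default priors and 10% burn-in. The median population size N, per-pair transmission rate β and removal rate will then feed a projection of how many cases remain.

Your projection needs two numbers separately that early growth supplies only multiplied together. In any such fit, opposing errors partly cancel, then reappear when you predict something that depends on one factor.

Remaining cases depend on how many susceptible people are left, and hence on N. Your setup can exaggerate N about fivefold while understating β about tenfold, though why is unknown. You could forecast far too many patients.

Evidence across labs is mixed, so first test recovery on simulated alignments resembling yours. Include approximate Bayesian computation with a tree-shape kernel, matching about ten simulated trees per proposal to your dated tree over roughly 10,000 steps. It tends to beat BEAST2 on N and β, but lose on removal and sampling. Keep those rates from BEAST2, and forecast with the N and β from whichever method recovers your known values.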